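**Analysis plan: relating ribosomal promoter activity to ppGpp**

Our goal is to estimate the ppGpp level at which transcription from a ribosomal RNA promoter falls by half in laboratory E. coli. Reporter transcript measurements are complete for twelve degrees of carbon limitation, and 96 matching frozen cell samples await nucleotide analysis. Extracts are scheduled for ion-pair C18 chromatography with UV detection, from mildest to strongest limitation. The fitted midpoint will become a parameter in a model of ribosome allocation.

The midpoint depends on ppGpp being measured consistently across the queue. Within 30–50 injections, long before a typical retirement at 250, part of its signal can spread into a flat component that integration misses. The scheduled order would understate the highest concentrations and could lower the midpoint.

1. We will randomize samples and clean a pH-compatible column with 50 mM EDTA, pH 8.0, initially every 20–25 injections. This targets the presumed cause, bound divalent metals, which solvents barely remove. Rinses of 5% acetonitrile will bracket the EDTA, followed by organic washing and ion-pair reloading.
2. Because that interval is unvalidated, every tenth injection will be pure ppGpp. Changed area or shape will prompt washing and reinjection of affected samples. No established factor can correct their areas.
3. Low concentrations anchor the curve but may escape detection even after cleaning. Unless realistic spikes into extract are quantifiable, ppGpp and any pppGpp will be assayed separately by strong anion exchange.
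4. After dividing by extraction recovery, we will fit activity = maximum / [1 + (ppGpp/K)^n] and report K with its confidence interval.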